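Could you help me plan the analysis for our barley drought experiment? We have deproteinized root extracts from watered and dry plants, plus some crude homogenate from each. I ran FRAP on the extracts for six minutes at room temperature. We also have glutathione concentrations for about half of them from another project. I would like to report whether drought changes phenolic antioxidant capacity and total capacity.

Your first priority is to separate glutathione's influence from the phenolic signal. Although it barely registers alone in FRAP, a thiol at twice the phenol's concentration can roughly double the reading, and certain combinations approach fivefold. A change in glutathione could thus pass for a change in phenolics, especially in phenol-poor roots. Subtracting its own response will not fix this, and assuming one or two extra electrons per molecule tends to leave bias behind.

1. Measure the interference. Assay a phenolic standard and glutathione separately and together at several ratios, with identical final concentrations. Express deviation as 100 × (mixture − sum)/sum. Repeat with spiked extract, because the expected sizes come from only a few pure compounds.

2. Obtain phenolic capacity by adding mercury(II) acetate ahead of the FRAP reagent, at about 2.5 moles per mole of thiol. This removes both the thiol's signal and the interaction. Mercury is highly toxic, so set up hazardous-waste collection beforehand.

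3. For extracts lacking thiol values, run a mercury dose series and use the region where readings level off and tubes remain clear. Readings run high below one equivalent through incomplete masking, and above 2.5 through turbidity.

4. Validate the masking. The blank should stay the same, and a treated standard mixture should come within about 10% of its phenol alone.

5. Obtain total capacity by CUPRAC, expecting additivity within roughly 5%. To 2 mL of diluted extract, add 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Record absorbance at 450 nm after 30 minutes. For phenolics on this same scale, premask with five equivalents of mercury.

6. For homogenates, replace ammonium acetate with pH 7 urea buffer to keep proteins dissolved. Skip mercury, which does not improve additivity with proteins. Deviations are usually under a tenth but can reach about a sixth.

Compare watered and dry plants using the masked values and CUPRAC totals, and do not interpret the FRAP excess as biological synergy.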